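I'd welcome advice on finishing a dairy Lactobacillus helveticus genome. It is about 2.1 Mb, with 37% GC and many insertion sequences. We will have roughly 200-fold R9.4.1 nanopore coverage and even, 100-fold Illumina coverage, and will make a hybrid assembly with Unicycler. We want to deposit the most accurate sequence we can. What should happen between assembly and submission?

You'll be starting from a nearly correct draft, with one precise source of corrections and one noisy source that reaches further. In that position it's tempting to use only the precise one. But final quality depends on which errors the last step can remove, and a thousand accessible errors may cost less than thirty inaccessible ones.

Your insertion sequences are likely places for the second sort, because short reads fit several copies equally well. Illumina polishing alone could leave mistakes there. In Salmonella, medaka followed by NextPolish leaves about six errors instead of several dozen, probably for this reason, even though medaka initially raises the total to thousands. Whether your species gains as much is unknown.

I would run medaka once, choosing the model that matches your basecaller, followed by four NextPolish rounds. Don't substitute Pilon or ntEdit, which can leave you worse off than skipping medaka. Alongside this, run NextPolish directly on the Unicycler draft. Align the two finished versions with MUMmer, view each difference against both read sets, paying most attention to insertion sequences and homopolymers, and deposit the better supported version.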